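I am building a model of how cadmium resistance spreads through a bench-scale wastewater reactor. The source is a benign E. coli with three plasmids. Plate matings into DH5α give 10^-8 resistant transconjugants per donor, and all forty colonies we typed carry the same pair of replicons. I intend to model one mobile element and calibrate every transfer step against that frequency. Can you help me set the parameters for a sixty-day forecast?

Colonies this scarce often arise in two stages: a gene joins a conjugative plasmid through a rare rearrangement, and the product then crosses and establishes itself. Which products appear can depend on the receiving strain, even among recA⁻ E. coli. Your model could therefore omit whole routes and greatly underestimate onward spread.

Before fitting, find out how many elements you need. Mate four donor cultures in parallel with counterselectable DH5α, HB101 and a strain outside K-12. Genotype 20–30 colonies apiece for the gene and every replicon, and resolve their structures. The effect has not appeared consistently across labs, so see whether your recipients agree, adding another if they don't.

Then put each product into an identical plasmid-free host by transformation, and measure transfer into both a common recipient and its first recipient. Base onward spread on these values, which can be a millionfold higher. Treat immobile products as possibly helper dependent.

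Give formation its own parameter, approximately the initial frequency over the conjugative plasmid's own frequency. If the latter were 10^-2, formation would be about 10^-6. Vary the route weights widely, since plate proportions need not match those in your reactor.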